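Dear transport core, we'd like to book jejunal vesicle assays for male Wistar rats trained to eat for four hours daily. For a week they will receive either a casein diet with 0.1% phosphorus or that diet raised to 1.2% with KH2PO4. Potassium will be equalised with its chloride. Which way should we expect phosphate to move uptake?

Thanks for the details. You are comparing an additive with its absence, which measures all the consequences of adding it. General burdens then tend to pass for specific actions. In fruit flies, for instance, overexpressing a protein in clock cells can shift activity between day and night, but so can unrelated proteins, possibly through the strain of making them. Controls that make no extra protein hide this.

Your burden is roughly 280 mmol of acid per kilogram of food. On restricted feeding with acidic diets, high phosphate can raise intestinal uptake, whereas with pH-matched diets it tends to lower it. You might therefore see a rise and mistake it for adaptation to phosphate. We can't promise either direction, since results vary among labs and acidity hasn't been proved responsible.

The dihydrogen salt acidifies the food, and matching potassium leaves that untouched. Please prepare another 1.2% diet, starting with 41.3 g K2HPO4 plus 17.7 g NaH2PO4 per kilogram. Slurry it and the base identically in water, and adjust both to pH 7.2. Balance sodium and potassium, then send us all three groups, sampled equally long after feeding. Credit a rise to phosphate only if the blend produces it too.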